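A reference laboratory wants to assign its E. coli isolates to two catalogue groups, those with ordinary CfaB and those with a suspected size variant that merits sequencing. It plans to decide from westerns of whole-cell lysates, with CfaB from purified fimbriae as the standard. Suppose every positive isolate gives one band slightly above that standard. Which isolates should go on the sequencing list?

**1. Does the offset qualify them all as variants?**

No. CfaB consistently migrates more slowly in E. coli whole-cell lysates than it does from purified fimbriae, across diverse isolates. Sorting against the pure protein would fill the variant group with ordinary isolates and waste the sequencing budget.

**2. What reference should the sorting use?**

It should use purified CfaB added to CfaB-negative lysate with the same buffer and cell density as the test samples. This moves the standard to about the native position. Put 500 ng in that lane and 500 ng in a pure lane beside it, and include unsupplemented negative lysate to reveal background. Combine each sample 1:1 with 2x Laemmli buffer and load equal volumes.

**3. How should the list then be drawn up?**

Expect ordinary CfaB to line up approximately with the mixture. Real extra mass, such as an uncleaved signal peptide, still leaves an offset. Catalogue the aligned isolates as having CfaB of ordinary size, and sequence only those that remain displaced from the mixed standard.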